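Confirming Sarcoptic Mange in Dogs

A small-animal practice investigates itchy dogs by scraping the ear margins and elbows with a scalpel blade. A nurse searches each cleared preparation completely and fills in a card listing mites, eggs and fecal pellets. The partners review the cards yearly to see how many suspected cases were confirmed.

The card has no space for broken material. Scalpels divide mites and hatching ruptures eggs, so pieces may be a slide's only evidence and still be dismissed as debris.

Provide two further illustrated categories. Mite fragments comprise isolated legs, mouthparts and portions of body. Eggshell fragments comprise V-shaped shells, boat-shaped halves, slivers and scraps, the last two deserving a second reading. Count any accepted feature as positive, and also give the total without fragments, since the gain in dogs is uncertain and should be measured locally. Negative scrapings never exclude mange.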